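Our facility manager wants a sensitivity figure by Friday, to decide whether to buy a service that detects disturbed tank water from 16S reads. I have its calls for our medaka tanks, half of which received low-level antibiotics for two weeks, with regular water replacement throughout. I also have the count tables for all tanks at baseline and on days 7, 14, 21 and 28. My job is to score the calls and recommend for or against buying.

Counting every post-dose sample as a true positive could make a good detector seem to miss most cases. Low-dose water may need two weeks to shift and can resemble controls after a week's washout, even with skin still altered.

Those timings are tentative, so I will build the answer key date by date, blind to the calls. Using equal-depth Bray–Curtis and tank-level PERMANOVA, I will count treated sets as positive only where separation from same-day controls exceeds control-to-control and baseline distances. Sensitivity is flagged positives divided by confirmed positives. I will report ambiguous sets and exposure history separately.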